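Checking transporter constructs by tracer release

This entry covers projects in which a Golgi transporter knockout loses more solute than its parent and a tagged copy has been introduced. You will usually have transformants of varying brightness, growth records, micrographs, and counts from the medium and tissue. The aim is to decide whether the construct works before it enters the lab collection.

Excess counts reach the medium when the transporter is absent, apparently by secretion, and sometimes when it is overproduced, probably through a faint surface pool. A bright, healthy line with mainly Golgi signal can therefore mimic the knockout.

1. Above all, judge function in at least two native-promoter lines, with transcripts checked against wild type. Normal efflux there validates the construct. Include wild type, knockout and overexpressors for comparison.
2. Load tracer for about two hours, wash cold and chase with unlabeled solute. Report medium counts / (medium + tissue counts) to allow for unequal uptake.
3. Assay an unrelated solute to detect general leakage.
4. Image all lines at identical settings with an outline stain, because weak surface signal is easily overlooked.
5. Compare 100 micromolar brefeldin A with solvent to test for secretion. Interpret cautiously, since it disturbs other trafficking and the expected resistance of surface efflux is untested.
6. Overexpress separately in wild type against an empty vector, where a rise cannot mean failed rescue. Only some transporters show this gain of function.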